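Within a day of switching on a potent regulatory gene, a mouse stem cell can be on its way to a new identity. It then divides more slowly and is likelier to die, while unchanged neighbours multiply. A screen harvested days later can therefore lose its strongest hits. An experiment keeps evolving while we wait, and can bury its own best evidence.

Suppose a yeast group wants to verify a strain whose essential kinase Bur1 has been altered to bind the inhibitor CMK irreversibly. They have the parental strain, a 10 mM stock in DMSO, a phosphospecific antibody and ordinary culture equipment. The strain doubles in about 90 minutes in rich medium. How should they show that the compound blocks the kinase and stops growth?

Growth takes hours to measure, whereas the drug acts in minutes. That mismatch gives cells time to undo the effect. A liquid growth curve would resemble the overdue stem cell harvest, mostly recording what came after the response, and could make a working strain look resistant. The yeast probably recover by a different route, building new kinase as free drug is used up or removed. Reports from different laboratories are mixed, so the group should look for this in its own strain.

An earlier sample serves for the biochemistry. They should add 20 µM CMK to a growing culture and blot a Bur1 substrate beforehand and at 15 minutes, continuing to 90 to detect any rebound. Growth needs lasting inhibition, which agar can provide for days. They should dilute the stock 1:1,000 into cooled agar, giving 10 µM, and spot threefold dilutions of both strains, down to separate colonies, with DMSO plates for comparison. After two or three days at 30°C, only the altered strain on CMK should fail to grow well.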